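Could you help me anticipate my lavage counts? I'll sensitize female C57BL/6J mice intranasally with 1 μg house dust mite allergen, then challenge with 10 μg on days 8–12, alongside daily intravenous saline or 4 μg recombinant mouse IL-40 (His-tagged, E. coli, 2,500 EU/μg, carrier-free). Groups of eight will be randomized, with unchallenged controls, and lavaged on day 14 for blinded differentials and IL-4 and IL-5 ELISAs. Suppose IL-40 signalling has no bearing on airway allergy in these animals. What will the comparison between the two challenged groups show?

A saline control works for a cytokine injection only if the protein is the sole active ingredient, and your preparation doesn't meet that condition. At 2,500 EU/μg, each dose carries 10,000 EU, roughly 1 μg of E. coli lipopolysaccharide, or 50 μg/kg. Protein intended for animals usually contains less than 1 EU/μg. Your dose is sublethal but ample to trigger systemic TLR4 responses in C57BL/6J mice, and you give it throughout challenge.

Endotoxin can promote allergy when small amounts reach the airway during sensitization. Given intravenously during challenge, it is more likely to suppress the response, through corticosterone release, altered leukocyte trafficking and dampened Th2 activity. Tolerance will soften the later doses, but the first ones coincide with effector cell recruitment. Neutrophils should mostly lodge in lung vessels, so lavage neutrophilia may not appear to warn you.

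Added IL-40 could also do something the mouse's own protein doesn't, but you have supposed that its signalling is irrelevant, and a few micrograms of otherwise inert protein should matter little beside this much endotoxin.

I would therefore expect the IL-40 group to have fewer eosinophils, and probably lower total counts, IL-4 and IL-5, than the challenged saline group. The size is uncertain, and the cytokines may be near their detection limits two days after challenge. This would falsely suggest that IL-40 is protective. Use a low-endotoxin preparation, ideally below 0.1 EU/μg, or at least add a challenged group given the same endotoxin dose without IL-40.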